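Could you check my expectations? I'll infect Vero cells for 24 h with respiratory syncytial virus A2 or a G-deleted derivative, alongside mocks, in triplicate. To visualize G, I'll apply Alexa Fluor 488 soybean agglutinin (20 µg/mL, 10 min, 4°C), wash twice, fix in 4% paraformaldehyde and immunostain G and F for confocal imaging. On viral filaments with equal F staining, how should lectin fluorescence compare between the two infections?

I'll start with what the lectin sees. Soybean agglutinin prefers terminal N-acetylgalactosamine and binds galactose more weakly. G is mucin-like, with dozens of O-linked glycans, so it offers the clustered sites that a multivalent lectin holds well.

Could F supply the signal instead? It sits on the same filaments, but mature F carries only a few N-linked glycans per protomer, which are comparatively poor ligands. To erase the difference, F would have to bind about as much lectin as G does, and that seems unlikely, especially after two washes. Host glycoconjugates in the envelope could add some background, but comparing filaments at equal F staining should reveal both contributions in the deletion virus.

I also wonder about Vero cells cleaving G, which could remove some of its sugars. That might dim the wild-type signal, but I wouldn't expect it to remove all the glycosylated G from cell-associated filaments.

So I expect clearly brighter lectin fluorescence on A2 filaments, tracking the G immunostain. G-deleted filaments with equal F staining should be much dimmer, probably near the background of mock cell membranes. Any residual signal there gives the G-independent contribution, and it shouldn't undermine the use of the lectin to visualize G.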